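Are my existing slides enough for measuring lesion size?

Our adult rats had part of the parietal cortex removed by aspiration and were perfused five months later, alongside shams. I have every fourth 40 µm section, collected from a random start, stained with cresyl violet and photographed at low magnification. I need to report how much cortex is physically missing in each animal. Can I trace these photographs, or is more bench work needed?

Your photographs are suitable.

Extra staining matters when neurons have died inside tissue that is still present, as happens after NMDA infusion. Cresyl violet then stains the remaining glia and blurs the boundary, so low-power tracing captures about half of what NeuN reveals, and less after long survival. Such infusions can also be screened by T2 imaging at 7 T after one hour, when oedema marks success but exaggerates size about fivefold. Findings on both points vary among labs, so anyone making those lesions should check them against their own histology.

You aspirated the cortex, and you want the amount that is missing. Your boundary lies between tissue and empty space, which cresyl violet shows perfectly well. Go ahead with ordinary volume estimation.

1. Code the images and calibrate their scale with a stage micrometer.
2. Define a cortical region that contains all the lesions, using landmarks you can recognise in both groups.
3. Trace the remaining cortex within those limits on every sampled section. Inspect doubtful edges under the microscope so that processing tears are not counted as surgical loss.
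4. Sum the areas in mm² and multiply by 0.16 mm, which is four times your section thickness.
5. Calculate the Gundersen-Jensen coefficient of error. If it is above 7%, add intervening sections if you kept them, and adjust the spacing in the formula.
6. Measure the same region in identically processed shams. Subtract each lesioned rat's remaining volume from the sham mean to estimate its loss. This is safer than outlining the hole alone, because cavity walls can shift or collapse.

Report the result as missing cortical volume in processed tissue, both in mm³ and as a percentage of the sham mean. You do not need a neuronal marker or a scan to answer that question.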